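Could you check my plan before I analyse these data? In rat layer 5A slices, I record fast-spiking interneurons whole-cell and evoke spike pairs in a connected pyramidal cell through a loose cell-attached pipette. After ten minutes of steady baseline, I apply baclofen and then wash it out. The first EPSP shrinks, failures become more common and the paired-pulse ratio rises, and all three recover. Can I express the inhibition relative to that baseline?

Yes, you can. Early baselines mislead at this connection when the pyramidal cell is held whole-cell, because dialysis appears to raise release probability for 20–30 minutes. Your loose cell-attached pipette leaves that cell's membrane intact, so you need no extra wait or partner replacement.

For each pair, calculate percentage inhibition as 100 × (1 − drug mean / baseline mean), including failures in the means. Apply your usual access resistance checks and report the recovery. More failures and a higher paired-pulse ratio support the ordinary reading that baclofen reduces release.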